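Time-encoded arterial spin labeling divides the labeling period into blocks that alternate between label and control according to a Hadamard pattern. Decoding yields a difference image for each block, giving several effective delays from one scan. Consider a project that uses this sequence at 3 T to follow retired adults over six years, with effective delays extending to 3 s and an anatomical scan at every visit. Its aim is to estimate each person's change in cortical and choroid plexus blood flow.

Decoding separates signal by labeling time, but leaves each voxel's compartments mixed. One of these is cerebrospinal fluid (CSF), whose long T1 preserves the label it receives. A correction limited to gray and white matter pushes this signal into gray matter, with overestimates on the order of 10% cortically and 30% in the plexus. As fluid spaces widen between visits, the error can change too.

Use three compartments from the outset. Compute fresh fractions on the perfusion grid for each visit, verifying that the plexus is segmented as gray. Remove the arterial component estimated by an extended Buxton fit. For each decoded image, solve y = Pm by least squares, where y holds a 5×5 patch's signals and each row of P holds one voxel's gray, white and CSF fractions. Keep all three columns even for early delays. Then model the gray coefficients using each block's duration and delay.

The CSF coefficient is no measure of exchange, because residual arterial signal enters it. An early peak that fades quickly betrays this.

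Accuracy has been tested only in simplified simulations, and the effect depends on timing, so map the change with and without CSF for your own protocol.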